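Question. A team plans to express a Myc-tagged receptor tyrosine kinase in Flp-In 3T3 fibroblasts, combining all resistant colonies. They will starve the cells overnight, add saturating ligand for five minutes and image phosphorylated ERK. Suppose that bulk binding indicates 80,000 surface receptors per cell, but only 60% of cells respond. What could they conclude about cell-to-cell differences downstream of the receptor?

Model answer. Individual outputs are being compared with an input known only in aggregate. In any such comparison, unmeasured variation in the input is easily credited to the process that follows it.

Here the team might infer a downstream switch. However, 40% of cells lacking receptor, with the rest averaging about 133,000, would explain both observations.

They can conclude nothing about downstream differences yet, because surviving selection with a construct at one site doesn't make a pool equivalent to a clone. GPCR expression in such pools can vary from undetectable to very high. The cause is unknown, and this kinase may or may not behave similarly.

They should model both narrow and broad distributions averaging 80,000, including ones with up to half the cells negative. They should then co-stain Myc and phosphorylated ERK, set the receptor threshold on parental cells, and compare positive and negative cells within each well.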